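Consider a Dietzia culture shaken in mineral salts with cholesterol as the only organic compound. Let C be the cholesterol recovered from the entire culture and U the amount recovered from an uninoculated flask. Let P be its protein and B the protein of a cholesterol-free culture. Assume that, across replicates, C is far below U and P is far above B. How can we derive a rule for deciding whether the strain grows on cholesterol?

Both cholesterol flasks share nonbiological losses, and complete extraction recovers solid and cell-bound sterol. Thus U − C estimates the amount metabolized. Both inoculated flasks share background biomass, so P − B estimates the protein gained from cholesterol. Growth requires both differences to be clearly positive.

Values near zero would be ambiguous, since some actinobacteria need a suitable carrier. That outcome would call for trying tyloxapol, methyl-β-cyclodextrin and then extra substrate. Here, however, both differences are large with no carrier present. One condition therefore suffices, and we score the strain as growing on cholesterol.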